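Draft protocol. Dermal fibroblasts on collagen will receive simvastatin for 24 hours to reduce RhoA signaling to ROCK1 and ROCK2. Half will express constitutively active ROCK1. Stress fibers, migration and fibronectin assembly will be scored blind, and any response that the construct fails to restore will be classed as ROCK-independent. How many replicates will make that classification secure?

Comments. The drug turns down two related enzymes, and the rescue returns one. Relatives may divide their work, so a job belonging to the missing one can stay undone in every replicate. Here ROCK2 remains suppressed, and anything that needs it would be reproducibly mislabeled ROCK-independent. Whether these cells divide the work that way needs testing, but it would be a leading explanation for a partial rescue. Spend the extra cultures as follows.

1. Knock down ROCK1 and ROCK2 separately, confirm that each knockdown spares the other, and score all three readouts.
2. Test the shared regulator by depleting RhoA, which should mimic the drug for responses on this route.
3. If a readout follows ROCK2, try restoring it with active ROCK2 during treatment.
4. Until then, record failures as "ROCK1 insufficient".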